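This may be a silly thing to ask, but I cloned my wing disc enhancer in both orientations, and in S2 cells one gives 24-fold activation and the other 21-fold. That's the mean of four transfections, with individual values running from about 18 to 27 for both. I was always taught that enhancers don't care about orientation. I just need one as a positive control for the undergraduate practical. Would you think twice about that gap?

No, I wouldn't. With both orientations ranging from 18 to 27, a gap of 24 versus 21 is ordinary transfection scatter, and your enhancer is behaving just as you were taught.

Take whichever you have more good DNA for, and aliquot one tested prep for the whole class. Around twentyfold over the promoter-only control leaves plenty of room for beginners' pipetting.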